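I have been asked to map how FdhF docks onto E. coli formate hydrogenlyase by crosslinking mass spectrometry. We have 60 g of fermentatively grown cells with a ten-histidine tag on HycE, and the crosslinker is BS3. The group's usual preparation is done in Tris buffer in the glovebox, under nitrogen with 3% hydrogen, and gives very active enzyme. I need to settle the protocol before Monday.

I will work in air from lysis through crosslinking. Our glovebox protects hydrogenase activity, but under hydrogen I should expect only traces of FdhF, leaving almost no interface to crosslink. Hydrogen may loosen FdhF by reducing a metal site in HycF, although that is unproven and the evidence comes from one laboratory.

I will start with 15 g of cells in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT, since Tris would quench BS3. After extracting the membranes with 0.5% LMNG, I will drop to 0.005% for nickel capture and gel filtration. I want the earlier main peak, because the later lacks HycC and HycD.

Before thawing more cells, I must confirm that FdhF stays bound in HEPES. I will look for its 80 kDa band co-eluting with the Hyc subunits, identify it by mass spectrometry and measure the yield, expecting partial occupancy.

Air will cost most of the activity, so I will attribute any HycB and HycF links to the air-exposed complex and distrust links near the [NiFe] site or membrane junction.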